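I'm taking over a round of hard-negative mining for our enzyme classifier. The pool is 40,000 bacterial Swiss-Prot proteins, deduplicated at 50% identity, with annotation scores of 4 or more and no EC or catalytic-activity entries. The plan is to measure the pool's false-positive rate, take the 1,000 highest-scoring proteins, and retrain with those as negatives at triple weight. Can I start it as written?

Nothing affirmative puts a protein in this pool. It gets there because a label is missing. Collections like that hide true positives, and picking the members that a detector likes best is an efficient way to concentrate them.

My 1,000 worst errors could therefore be rich in real enzymes. The starting rate would look too high, and retraining would push the model to reject proteins it had correctly recognised. The rate might then fall, and I'd mistake lost sensitivity for progress. Confidence won't separate the cases, since a bad error and a good catch can both score 0.99.

So it isn't ready. An entry can be heavily annotated, lack both fields, and still describe an enzyme elsewhere. I'll collect names, families, Gene Ontology terms and cautions for the entire pool, and fix the grading rules before seeing any scores, dealing with pseudoenzymes, inhibitors and noncatalytic subunits ahead of enzyme-like names. Each protein becomes enzyme, likely enzyme, uncertain or supported nonenzyme. Then I'll compare mean scores and flagged fractions across the four, and draw hard negatives only from the supported nonenzymes.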